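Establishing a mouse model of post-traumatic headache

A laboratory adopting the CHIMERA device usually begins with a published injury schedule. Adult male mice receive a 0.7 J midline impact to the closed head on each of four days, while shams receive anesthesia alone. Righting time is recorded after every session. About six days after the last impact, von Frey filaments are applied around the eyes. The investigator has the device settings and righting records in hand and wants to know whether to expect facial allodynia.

The answer requires one more fact, which is where the piston lands. With this schedule, impacts over bregma should clearly lower periorbital thresholds, whereas impacts about 5 mm farther forward can leave them near sham. Both delay righting similarly, because loss of consciousness can occur without measurable trigeminal sensitization. Matching energy, impact count and righting time therefore does not establish a headache model.

Position the head by external landmarks so that contact is centered over bregma, and verify this by inking the piston. Take expected effects only from work that used the same site.

On a new rig, pilot sham, bregma and any alternative site, with equal energy for all impacts. Fit threshold = sham mean + site effect, estimate the difference between sites with a confidence interval, and size the main experiment for the chosen site. Confirm the phenotype with grimace scoring around day five and trigeminal ganglion Egr1 expression around day seven.

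Evidence for this site dependence is limited and defines no sharp boundary. Repeat the pilot for females, other energies or other devices.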